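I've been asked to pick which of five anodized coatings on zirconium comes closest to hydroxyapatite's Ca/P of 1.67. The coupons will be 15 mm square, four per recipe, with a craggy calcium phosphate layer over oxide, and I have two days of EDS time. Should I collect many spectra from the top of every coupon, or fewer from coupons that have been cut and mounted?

From above, I'd be treating an uneven stack of materials as one flat, uniform solid. In that arrangement, buried layers can contribute signal, and relief can weaken one element's signal more than another's. Extra spectra won't average away an error that they all share.

Here the stack is phosphate on oxide, and the crags may absorb phosphorus X-rays more than calcium's. That explanation is untested, but on anodized titanium, face-on Ca/P can exceed the sectioned value by about 0.5, enough to change the winner, and limited diffraction evidence favours sections. For zirconium I can only suspect the same. Its L line also overlaps phosphorus, so I'll need careful peak fitting and can't assume the error's direction.

I'll cut, after recording face-on spectra and thin-film diffraction for every recipe. Each polished section gets at least three line scans from the metal outward. I'll average the outermost 2 µm, leaving out resin and voids and narrowing the window if it reaches the oxide, then divide mean calcium by mean phosphorus in atomic percent. If the two views rank the recipes differently, I'll check which order diffraction supports before choosing.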